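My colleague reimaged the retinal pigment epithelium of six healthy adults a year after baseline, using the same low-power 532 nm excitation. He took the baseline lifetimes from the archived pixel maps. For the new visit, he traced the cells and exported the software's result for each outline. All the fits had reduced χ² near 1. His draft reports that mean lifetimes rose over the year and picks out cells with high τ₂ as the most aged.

The unit being fitted changed between visits, from pixel kernels to whole cells. Pooling a cell's photons tends to lengthen lifetimes in dim retinal recordings, possibly by exposing the sparse slow tail. That could mimic aging, whatever χ² says.

He should process both visits identically, summing raw histograms within complete cells without their one-pixel borders. Sums of at least 300 photons then get maximum-likelihood biexponential fits, yielding τm = a₁τ₁ + a₂τ₂ with normalized amplitudes.

Comparing the reprocessed baseline with its archived maps will show how much of the rise comes from analysis alone. He needs that measurement because the evidence is limited, labs disagree, and the offset can vary with photon count and fitting algorithm.

The τ₂ ranking should go, since single-cell components repeat poorly even with pooling. He should instead use each histogram's phasor, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) gives the counts and ω is 2π times the laser pulse frequency, and confirm differences in forward and backward scans.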